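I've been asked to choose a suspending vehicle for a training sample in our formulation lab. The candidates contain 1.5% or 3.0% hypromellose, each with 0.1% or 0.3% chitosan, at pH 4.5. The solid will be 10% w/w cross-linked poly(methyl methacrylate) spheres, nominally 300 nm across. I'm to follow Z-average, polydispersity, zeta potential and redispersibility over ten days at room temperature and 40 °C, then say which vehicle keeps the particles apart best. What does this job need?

Fine particles, a high loading and these two polymers remind me of milled azelaic acid. That drug can sprout needles microns long while the sizing results stay reassuring, often immediately in batches below about 400 nm. With any concentrated crystalline drug, I would want to look at fresh and stored slides before comparing candidates.

But my solid is a cross-linked, amorphous polymer. It won't dissolve in this vehicle at either temperature, and it can't crystallise. There is no material here from which a needle could grow, so a needle screen would add nothing. My concern is whether the spheres stick together, and dynamic light scattering with zeta potential suits that question.

I'll take replicate baseline readings, seal the vials and measure again on day ten. I'll dilute everything the same way, hold the pH constant and enter the right viscosity for the diluted medium. Each vial will get the same shaking when I check for caking. I'll recommend the vehicle that shows the least growth in size and polydispersity and redisperses easily.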